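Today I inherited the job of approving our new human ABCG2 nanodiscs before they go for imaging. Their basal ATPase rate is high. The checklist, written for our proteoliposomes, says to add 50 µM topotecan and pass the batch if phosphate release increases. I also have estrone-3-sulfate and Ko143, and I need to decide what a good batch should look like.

The phosphate comes from both empty and loaded pumps, and in discs the empty ones run fast. Topotecan probably slows closure enough to fall behind that pace, although it stimulates in liposomes. This checklist could therefore make me reject healthy protein.

I'll test vehicle and all three compounds side by side. I expect the smaller estrone-3-sulfate to lift even this high baseline, topotecan to lower it despite being a substrate, and Ko143 to suppress it strongly. Support for that pattern is limited, so I'll check a second reconstitution before rewriting the criteria.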